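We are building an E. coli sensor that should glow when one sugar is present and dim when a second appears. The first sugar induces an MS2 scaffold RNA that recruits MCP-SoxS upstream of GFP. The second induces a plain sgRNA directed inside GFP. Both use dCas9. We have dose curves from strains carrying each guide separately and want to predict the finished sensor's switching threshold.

Fluorescence depends on which guides dCas9 carries. At equilibrium, empty, activating and repressing forms have weights 1, Ka·A and Kr·R, each product being affinity times free guide concentration. The activating fraction is therefore Ka·A/(1 + Ka·A + Kr·R). Plain sgRNA apparently has much higher affinity, so even targetless leak can suppress activation, which separate curves miss. Give both guides the same MS2 scaffold, which still represses downstream despite recruiting SoxS, then measure the threshold in that strain. Affinities are inferred and labs' results vary, so check that inducing a targetless repressing guide spares activation.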